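Dear colleague,

Whatever frees a sample for measurement may also remove part of what you hope to measure. Macrophages lifted from a dish by long, warm Accutase digestion stain less for the surface protein CD11b, probably because the enzymes clip it. A reputedly gentle harvest thus makes the cells look naturally poorer in that marker.

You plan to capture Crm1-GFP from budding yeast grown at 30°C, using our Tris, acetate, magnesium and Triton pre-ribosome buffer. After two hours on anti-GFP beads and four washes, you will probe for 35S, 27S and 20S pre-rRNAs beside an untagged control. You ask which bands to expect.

Your signal, too, must outlast its preparation, and delicate attachments fail first. Read buffer for Accutase, and bound pre-ribosomes for CD11b. You may see only background, even for nucleolar 35S, and conclude that Crm1 binds none of them.

This buffer serves ordinary assembly factors well, yet can lose all these associations. Nobody knows why, so the macrophages cannot supply the remedy. On qualitative evidence, what works is 25 mM sodium phosphate (pH 7.2), 150 mM NaCl, 2 mM EDTA, 50 mM NaF and 0.1 mM vanadate. Make a low-salt HEPES extract, add two volumes of this with protease and RNase inhibitors, and bind and wash at 0.2% NP-40. Then expect all three bands, without adding Ran.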